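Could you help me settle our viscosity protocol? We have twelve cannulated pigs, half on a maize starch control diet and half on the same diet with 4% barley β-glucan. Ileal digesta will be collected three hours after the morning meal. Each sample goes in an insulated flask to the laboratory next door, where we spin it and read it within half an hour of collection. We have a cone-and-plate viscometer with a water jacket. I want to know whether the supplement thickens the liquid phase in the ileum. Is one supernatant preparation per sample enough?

Yes, it is. A second, heated portion is needed when digesta has been frozen, because freezing and thawing can hide the viscosity due to β-glucan. Your samples reach the instrument within half an hour of leaving the pig, so that problem does not arise. Fresh, unheated material is the best choice for your question, and the standard procedure applies.

1. Set the water jacket to pig body temperature, about 39°C, and check the instrument with a viscosity standard.
2. Stagger feeding and collection so that samples do not queue, and alternate between the diets. Record the collection and reading times.
3. Mix each sample and centrifuge it at 12,000 × g for 10 minutes. Draw off the supernatant without disturbing the pellet.
4. Use a practice sample from each diet to confirm that your cone covers the range. The supplemented digesta may be many times thicker.
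5. Load the supernatant, let it reach the set temperature, and read it at one fixed shear rate, such as 129 s⁻¹. Keep that rate for all pigs, because β-glucan solutions can thin as shear increases.
6. Take duplicate readings if volume permits and average them, so that each pig contributes one value.
7. Calculate the diet effect as the supplemented mean minus the control mean. If the spread grows with the mean, analyze the logarithms and give the ratio of geometric means with its confidence interval.
8. Report the temperature, shear rate, centrifugation conditions and time since feeding. Readings at body temperature will be lower than those taken at 20°C, which matters when you compare laboratories.

Describe the outcome as liquid-phase viscosity, since centrifugation removes any contribution from insoluble particles. If the diets turn out similar, you can accept that reading within the limits of your confidence interval.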